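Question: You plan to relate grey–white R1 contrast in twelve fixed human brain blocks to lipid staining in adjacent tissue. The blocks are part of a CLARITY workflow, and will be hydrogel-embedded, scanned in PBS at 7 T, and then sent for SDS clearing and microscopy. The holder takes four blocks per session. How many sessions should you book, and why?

Model answer: Measuring processed material raises the possibility that the processing changed more than intended, so that an effect is assigned to the wrong component. Zymomonas bacteria lacking ATP synthase's catalytic part, for example, make a misleading blank because their other ATP production is also inexplicably weak.

In CLARITY, that danger comes with SDS clearing, which removes lipid but also swells tissue up to threefold, probably exaggerating the lipid share of contrast. Cleared blocks therefore need rescanning after shrinkage in 47.5% thiodiethanol.

These blocks, however, are scanned before they meet SDS, and embedding alone changes the rates little. Book three sessions, scan each block once in PBS, and calculate white minus grey R1.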